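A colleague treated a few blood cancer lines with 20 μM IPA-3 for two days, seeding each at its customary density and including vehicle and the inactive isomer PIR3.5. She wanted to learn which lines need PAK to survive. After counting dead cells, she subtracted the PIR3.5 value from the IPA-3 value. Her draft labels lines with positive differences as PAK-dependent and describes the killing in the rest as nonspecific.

Those labels do not follow. PIR3.5 has its own line-dependent toxicity, which can dwarf IPA-3's. She should check it against vehicle in every line at 5, 10 and 20 μM under her assay conditions. Where it is toxic, she should drop the subtraction and leave the mechanism open until another PAK inhibitor and genetic depletion have been tried.

Her cultures may also have accumulated different amounts of IPA-3. She should standardize seeding, read unstained cells on a cytometer after one hour (excitation 405 nm, emission 450 nm), and divide the gain in mean fluorescence over untreated cells by diameter cubed.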